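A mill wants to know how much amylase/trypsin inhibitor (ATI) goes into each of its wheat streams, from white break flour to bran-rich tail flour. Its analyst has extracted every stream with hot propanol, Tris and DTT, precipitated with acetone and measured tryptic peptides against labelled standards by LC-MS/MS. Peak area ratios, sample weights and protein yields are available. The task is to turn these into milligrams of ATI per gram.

Follow one inhibitor through the measurement. A sample of m milligrams containing c mg/g holds cm/M nanomoles, where M is the molecular mass in kDa. Only a fraction E dissolves, a fraction P of that survives cleanup, and a fraction D of that becomes the measured peptide. The amount found is therefore n = EPD × cm/M.

The unlabelled-to-labelled area ratio gives n through calibration, scaled to the whole extract. Ion suppression cancels in that ratio, but E, P and D remain. The reported concentration, nM/m, thus equals c × EPD.

Protein yield cannot establish EPD. If ATIs make up a few percent of protein, losing even half would lower bulk yield by only a point or two. The preparation must therefore be chosen for the ATIs, which are salt-soluble. Expect the propanol route to recover less 0.19, 0.53 and WASI than ammonium bicarbonate, with similar CM2, CM16 and CM17, and hence a smaller sum. Because each inhibitor has its own EPD and streams may differ in composition, no common correction factor follows.

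This leads to the procedure.

1. Extract 50 mg of each stream twice for 30 minutes at room temperature with 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8.
2. Pool and vacuum-dry the supernatants, avoiding precipitation.
3. Redissolve in equal volumes of pH 8.5 Tris and 1-propanol. Add standards, reduce, alkylate, dry and digest with trypsin overnight.
4. Verify peptide specificity manually. Peptides shared by 0.19 and 0.53 count both, so absolute calibration gives n(0.19) = n(shared) − n(0.53-specific).
5. Compute nM/m for each ATI and sum. Also divide by each stream's protein content.

Bicarbonate does not guarantee that EPD equals one. Results across laboratories are mixed, and bran-rich material may behave differently, so compare both routes on replicate streams for each ATI. Re-extracting the residue probes E, and assaying the acetone supernatant probes P.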